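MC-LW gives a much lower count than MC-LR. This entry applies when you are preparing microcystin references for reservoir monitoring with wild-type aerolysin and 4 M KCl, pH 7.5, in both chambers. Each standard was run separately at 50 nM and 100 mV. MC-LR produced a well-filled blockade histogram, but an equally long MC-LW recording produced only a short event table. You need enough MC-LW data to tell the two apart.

The likely cause is a pore that is rarely empty. MC-LW is captured efficiently and lingers at 100 mV. Even 50 nM can be enough to give two-step blockades that do not release. Topping up the standard, the natural response to a low count, encourages this.

To diagnose it, look at the current between detected events. Long stretches below the open level, or a second step within a blockade, point to overload.

To correct it, replace the cis solution and bring MC-LW to 25 nM or less. Raise the voltage to 160 mV. MC-LR can stay at 50 nM, but record it again at 160 mV so that the references are comparable. The exact onset of overload is poorly known, so keep halving the MC-LW concentration if steps persist.

The fault is fixed when single-level blockades reliably end at the open current, even if seconds pass between them. Extend acquisition until each congener has more than 500 events from three or more pores. Distinguish them by Gaussian fits of percentage blockade, because dwell times overlap.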